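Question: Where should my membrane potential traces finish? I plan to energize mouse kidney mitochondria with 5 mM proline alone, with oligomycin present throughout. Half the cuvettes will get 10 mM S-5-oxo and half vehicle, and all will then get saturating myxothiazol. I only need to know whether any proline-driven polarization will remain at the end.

Best answer: ATP hydrolysis can prop up the potential after respiration stops, but your oligomycin prevents that.

More interesting is that you are using an inhibitor whose performance varies between tissues. That misleads people whenever they read an unchanged signal as evidence against the target enzyme. Your S-5-oxo addition may well do little, although proline dehydrogenase is active.

For that to matter, however, your conclusion would have to rest on the response to S-5-oxo. Yours rests on myxothiazol, which blocks complex III, downstream of the enzyme.

At 10 mM, S-5-oxo slows proline respiration in mouse liver mitochondria and essentially spares kidney, while the related inhibitor THFA works in both. Resistance therefore can't exclude the enzyme, but neither can it change your endpoint. Run as planned, and expect both groups to lose their proline-driven polarization.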